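When the baseline has already travelled part of the way, a treatment gets credit only for the remainder.

Psychologists who induce feelings of detachment often show their controls a nature video. Watching it alone in dim light can itself produce detachment, possibly through passive immersion, so the induction seems weaker.

Likewise, mice receiving only the solvents for an anti-infective drug, DMSO and polyethylene glycol, can have fewer bacteria and less inflammation. The drug's apparent benefit shrinks. Both controls do some of the treatment's work.

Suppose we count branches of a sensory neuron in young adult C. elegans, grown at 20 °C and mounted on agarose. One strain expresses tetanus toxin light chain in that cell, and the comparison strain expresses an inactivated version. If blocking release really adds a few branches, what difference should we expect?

The inactivated protein occupies the position of the video and the solvents: it is administered, yet assumed to do nothing. If it also adds branches, expect a difference smaller than the total change, perhaps too small to detect.

Whether this happens in worms needs testing. In flies, limited evidence indicates that the inactivated toxin IMPTNT-V slightly alters branching and may remain partly active, so it could hide subtle effects. Grow a matched reporter-only strain alongside the others, and estimate all three pairwise differences with confidence intervals. If the inactivated strain falls in the middle, report that the two-strain comparison understates the total change.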